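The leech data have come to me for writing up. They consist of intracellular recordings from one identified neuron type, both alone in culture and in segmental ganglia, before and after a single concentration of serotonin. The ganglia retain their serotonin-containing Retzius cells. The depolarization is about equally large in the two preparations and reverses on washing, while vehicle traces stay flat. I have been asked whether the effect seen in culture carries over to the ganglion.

A rushed write-up might call the ganglion response masked simply because Retzius cells are present, and that would misdescribe these recordings. Masking occurs when a tissue releases enough of its own modulator to leave little room for an added dose. I would suspect it if serotonin worked in culture and did much less in the ganglion. Then I would suppress the internal supply and retest that dose.

Here the ganglion gives the full response, so its own serotonin clearly has not saturated the effect. There is no missing response for a depletion experiment to recover.

I will do the ordinary analysis. For each cell, I will take the potential between spikes at a fixed time after application and subtract its baseline. I will compare serotonin with vehicle, then report the difference between culture and ganglion with a confidence interval, accounting for cells from the same animal. I can say that the effect carries over at this dose under our recording conditions.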